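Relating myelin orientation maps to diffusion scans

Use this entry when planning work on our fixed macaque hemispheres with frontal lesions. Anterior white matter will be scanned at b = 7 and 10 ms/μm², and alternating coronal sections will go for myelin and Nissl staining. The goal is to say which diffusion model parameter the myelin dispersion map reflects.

1. Register both stains and calculate density and dispersion from each. You need them because myelin dispersion climbs as myelin density drops, and it also follows Nissl dispersion.
2. Fit each shell's spherical mean and anisotropy against all four metrics at once. This step decides the answer. Myelin dispersion on its own points almost certainly to extra-axonal signal displacing intra-axonal signal, whereas the joint fit points to fibre dispersion.
3. Match the myelin dispersion slopes to the model predictions. Avoid using the Nissl dispersion slopes instead, since they still indicate the fraction swap.
4. Draw the slopes over the winning pattern. Probabilities only rank the candidates offered, so a bad fit can approach 100%. Inspect the mean especially, because true dispersion cannot move it.
5. Recheck any older one-metric analysis on identical voxels. A different winner, or slopes moving beyond their uncertainty, reveals shared variance without showing which metric supplied it.
6. Record the joint winner if the patterns match, and enter "unexplained" if they do not.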